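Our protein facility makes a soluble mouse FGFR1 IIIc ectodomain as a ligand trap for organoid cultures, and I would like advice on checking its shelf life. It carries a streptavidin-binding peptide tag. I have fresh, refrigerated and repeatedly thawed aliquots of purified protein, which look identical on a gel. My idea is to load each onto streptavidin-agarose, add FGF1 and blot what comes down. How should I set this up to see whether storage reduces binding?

Build the test around FGF2. FGF1 can be retained strongly by streptavidin-agarose alone, so a spoiled aliquot could still produce a convincing band and pass. If the resin held as much ligand as your fresh protein did, completely inactive material would appear to keep half its activity. FGF2 is more basic, but that is no reason to expect worse background here.

1. Dilute equal amounts of each aliquot in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Purified protein needs no lysis or sonication, but spin out any precipitate.
2. Load it onto equilibrated beads for one hour at 4°C, then wash with that buffer and with PBS.
3. Prepare a tube with the same bead volume and no ectodomain, and carry it through every remaining step.
4. Give every tube 5 µg FGF2 for one hour at 4°C. You can leave out heparin.
5. Wash using the same buffer with Nonidet P-40 raised to 0.3%, and finish with PBS.
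6. Elute with Laemmli buffer. Blot for FGF2 and for the ectodomain, using an antibody against the tag or extracellular region.

The conditions come from limited work with receptor in lysates, so pilot them with fresh protein. Adjust bead volume and wash number until the ligand-only tube gives a much weaker band, because subtraction cannot rescue an assay dominated by background. Then subtract that band from each FGF2 signal, divide by captured ectodomain, and compare stored with fresh material.

Before declaring an aliquot unchanged, repeat with less ligand. The starting dose is around 600 nM in 500 µL and could mask reduced affinity. If your users require FGF1 data, try that ligand by itself on different supports and blocked beads first, since the sticking may not occur on all of them.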